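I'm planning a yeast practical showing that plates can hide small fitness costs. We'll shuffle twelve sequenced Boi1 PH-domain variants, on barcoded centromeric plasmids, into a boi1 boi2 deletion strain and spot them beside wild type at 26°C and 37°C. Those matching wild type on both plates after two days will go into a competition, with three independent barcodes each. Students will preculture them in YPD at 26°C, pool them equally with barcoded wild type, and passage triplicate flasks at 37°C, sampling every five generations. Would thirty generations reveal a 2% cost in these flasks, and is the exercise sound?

Thirty generations should be enough. A 2% disadvantage per generation takes a variant to about 55% of its starting ratio to wild type, or about 66% if you mean a 2% lower exponential growth rate. With at most 39 barcodes, assuming three for wild type, even 100,000 reads per sample gives roughly 2,500 each and counting noise of a few percent. If PCR and handling raise that to 10%, a fall of a third or more should still be clear across seven time points and three flasks.

Drift is negligible, because a 32-fold dilution of an ordinary flask culture transfers millions of cells. Centromeric plasmids are lost at perhaps a percent or a few per division, which sounds uncomfortably close to your signal in YPD. However, after the shuffle the plasmid supplies the cell's only Boi protein, so cells that lose it cannot keep growing, and the wild-type reference pays the same cost. A chance mutation in one clone could also mimic a small defect, but should appear as one independent barcode disagreeing with the other two.

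The shift from 26°C might produce a brief difference in lag, which your time course would show as an early step rather than a continuing slope. Severe temperature sensitivity is unlikely to swamp the pool, since every entrant has already grown normally at 37°C. Meanwhile, a 2% cost over roughly twenty generations on agar changes colony diameter by only around a tenth, easily missed in a spot. I can't say whether any of your twelve variants has such a cost, so some or all may prove indistinguishable from wild type.

The exercise is sound, and I would run it as designed. Have students plot the log ratio of each variant to wild type against generations and compare its slope with the spread among barcodes and flasks.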